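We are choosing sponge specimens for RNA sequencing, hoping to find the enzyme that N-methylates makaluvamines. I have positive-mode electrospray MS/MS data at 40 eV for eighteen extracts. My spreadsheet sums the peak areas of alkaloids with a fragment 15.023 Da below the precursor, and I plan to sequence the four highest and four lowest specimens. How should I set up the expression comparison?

Rebuild the ranking before you pay for sequencing. Pyrroloiminoquinones without any methyl group can shed •CH₃ and CH₄, apparently by core rearrangement. Your high group could therefore be rich in the enzyme's unmethylated substrate.

1. Correct your mass bias using known compounds, and recognize likely unbranched makaluvamines by their HCN and CH₃NO losses.
2. Score a feature as putatively N-methylated when its precursor and core fragments both sit 14.0157 Da above those of the unmethylated parent. The protonated core moves from m/z 188.0818 to 202.0975. An N-methyl reference match also qualifies.
3. Consider whether O-methyl, S-methyl or a side-chain remnant explains the extra carbon.
4. Score supported methyl-free structures as putatively unmethylated, whatever they lose, and leave the rest unassigned.
5. Confirm that these rules separate standards of makaluvamine I, which is methyl-free, and makaluvamine A, which is N-methylated. The procedure has not been validated.

Now rank specimens by methylated peak area divided by total assigned makaluvamine area. Exclude those dominated by unassigned signal, and compare the extremes, balancing collection site and sequencing batch.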